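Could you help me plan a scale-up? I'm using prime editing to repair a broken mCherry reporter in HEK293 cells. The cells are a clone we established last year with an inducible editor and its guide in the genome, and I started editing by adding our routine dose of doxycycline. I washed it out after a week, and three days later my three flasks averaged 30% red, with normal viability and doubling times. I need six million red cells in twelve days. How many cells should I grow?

Most people would divide the number needed by the measured fraction and add a margin, and that is the right calculation here.

An early percentage becomes misleading when editor plasmids have just been delivered with something harsh, such as PEI. The cells that get edited tend to be those that received the most reagent and DNA, which probably explains why they fall behind after about 72 hours. You switched on an editor already present in an established clone. Nothing was transfected, so there is no heavily dosed subpopulation waiting to be overtaken. Daughter cells inherit the repair, and 30% is a sensible planning figure.

1. Calculate the total. Six million divided by 0.30 is twenty million live cells at harvest.

2. Allow for handling. If you will use the mixed population, aim for about twenty-five million. If you need purified red cells, divide twenty million by your sorter's usual recovery. At 50% recovery, for example, you would need forty million.

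3. Count what you have. The number of doublings required is log2(target cells/current cells). Multiply that by your usual doubling time to see when to begin expanding into larger flasks.

4. Freeze a backup vial now, in case you lose a flask to contamination.

5. Passage as you normally do, in the line's maintenance medium, before the cells become confluent. Resuspend thoroughly and carry plenty of cells forward so that each split represents the population.

6. On harvest day, count live cells and run a small sample through the cytometer. Keep your original gates and use cells with the unrepaired reporter as the negative control. Multiply the live count by the red fraction to confirm that you have enough.

You can start the expansion with the cultures and protocol you already have.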